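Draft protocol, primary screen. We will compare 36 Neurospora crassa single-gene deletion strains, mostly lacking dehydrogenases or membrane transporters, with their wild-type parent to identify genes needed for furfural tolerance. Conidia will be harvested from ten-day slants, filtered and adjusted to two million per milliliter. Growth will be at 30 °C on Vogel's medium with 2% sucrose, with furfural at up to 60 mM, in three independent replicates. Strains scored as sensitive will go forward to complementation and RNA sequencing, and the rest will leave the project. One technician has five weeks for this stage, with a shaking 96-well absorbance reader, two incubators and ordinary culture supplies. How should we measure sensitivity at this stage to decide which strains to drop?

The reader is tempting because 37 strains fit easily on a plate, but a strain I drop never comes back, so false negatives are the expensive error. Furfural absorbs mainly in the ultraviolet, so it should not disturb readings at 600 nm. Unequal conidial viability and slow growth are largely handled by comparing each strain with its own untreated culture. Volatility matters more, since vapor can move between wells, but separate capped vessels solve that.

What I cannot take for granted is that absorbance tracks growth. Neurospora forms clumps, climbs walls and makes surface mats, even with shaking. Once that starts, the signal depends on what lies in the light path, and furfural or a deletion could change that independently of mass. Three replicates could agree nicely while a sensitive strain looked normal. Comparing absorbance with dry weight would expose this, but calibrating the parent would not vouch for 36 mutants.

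Even with a perfect measure of mass, would a strain that copes in liquid also cope on a surface? I want genes needed for tolerance in either setting, and I would be discarding strains after seeing only one. Nothing in the protocol tells me whether the two agree. It took experiments with this fungus to show that they sometimes don't, and that a dehydrogenase or transporter deletion can grow poorly on furfural agar while looking normal in a microplate. This is established for very few genes and remains unexplained, so I would compare the formats directly for every strain.

I would spot equal inocula on agar containing 0, 30 and 60 mM furfural, with the parent in each run and the plates boxed by dose. Three replicates come to 333 plates, manageable over three weeks with staggered slants. I would follow colony radius for several days, allowing for a long stall at 60 mM, and record the delay and the extension rate. Each strain's treated to untreated rate would then be divided by the parent's.

Alongside, I would collect 20-hour curves in sealed microplates at the same doses, scoring lag and inhibition separately. I would keep anything reproducibly sensitive in either format, and drop only strains that match the parent in both.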